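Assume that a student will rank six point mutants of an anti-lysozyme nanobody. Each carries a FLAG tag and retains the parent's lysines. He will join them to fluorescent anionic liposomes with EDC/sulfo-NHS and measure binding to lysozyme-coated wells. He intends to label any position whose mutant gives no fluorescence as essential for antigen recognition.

**What might his labels get wrong?** A dark mutant might still bind lysozyme. This coupling can silence functional variants of at least one other protein on anionic liposomes, despite identical lysines, so nanobodies merit checking.

**How can he tell?** He should titrate the uncoupled mutant and parent in a lysozyme ELISA, with anti-FLAG detection and blocker-only wells. If both bind, he should suspect coupling.

**How should he obtain the ranking?** He should give every nanobody the same biotinylated C-terminal Avi-tag and compare them at equal loading on portions of one neutravidin-liposome batch.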